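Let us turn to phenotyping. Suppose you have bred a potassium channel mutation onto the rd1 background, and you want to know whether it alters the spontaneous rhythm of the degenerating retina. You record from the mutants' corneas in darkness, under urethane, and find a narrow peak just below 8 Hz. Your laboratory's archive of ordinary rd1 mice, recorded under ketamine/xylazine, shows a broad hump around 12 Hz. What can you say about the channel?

The quick conclusion, that the mutation slows the oscillator and makes it more regular, credits the gene with something the anaesthetic can do alone. Give an ordinary rd1 mouse urethane and you should expect 7-8 Hz, with a width near 1 Hz. Give it ketamine/xylazine and you should expect 10-15 Hz, in line with isolated retina, with a width near 5 Hz. That holds even if you paralyse and ventilate it. Your entire phenotype fits within that gap.

So record mutants and rd1 littermates again, all under intraperitoneal ketamine at 87.5 mg/kg and xylazine at 10 mg/kg. Top up with 10% ketamine doses before an hour passes. Add no diazepam, since it nearly silences the rhythm. Average the spectra of five-second epochs and fit log power with a background plus Gaussians. Then compare the centres, and the widths, which are 2.355 standard deviations.

Could you just add four hertz to the urethane result? No, because the drug's effect is only thinly documented and may differ in your mutant. Your littermate controls provide the check.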